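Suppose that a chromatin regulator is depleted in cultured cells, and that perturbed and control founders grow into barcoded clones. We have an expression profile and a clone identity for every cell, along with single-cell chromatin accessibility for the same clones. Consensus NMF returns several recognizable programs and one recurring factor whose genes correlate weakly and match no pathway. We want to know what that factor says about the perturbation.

Imagine that depletion makes many genes prone to derepression, but each cell activates only a few. With limited factors, NMF approximates all these subsets by their average. Two cells can then score highly while sharing almost no activated genes. Deleting the factor hides their diversity, and naming a state invents uniformity. This model implies the following tests.

1. Usage should follow perturbation. Fit both arms jointly, scale each cell's usages to sum to one, and compare arms. Check that another factor captures baseline identity.

2. Different subsets imply low similarity. Take each factor's top 20 genes and top 5% of cells with nonzero usage. Draw up to 100 cells 200 times, computing median cell-cell and gene-gene Pearson correlations. Benchmark against coherent programs.

3. Higher usage should not bring coordination. Recompute gene correlations in equally sampled usage bins, including the highest.

4. Dissimilar cells spread a clone out. For clones of at least 20 cells, calculate median distance to the centroid in 30 principal components, then its Spearman correlation with median usage.

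5. Noise also yields factors, making calibration essential. Independently permute 1,500 variable genes plus the candidate's top 50 across cells, refitting at the same rank for 30 shuffles. Calculate each null factor's similarity and correlation with observed dispersion. Use P = (1 + null values at least as extreme)/(1 + null factors), counting lower similarities and higher dispersion correlations.

6. Chromatin may vary too. Correlate every factor's clone-level usage with median ATAC entropy across cells at well-detected regulatory peaks. The candidate should stand out positively.

7. Susceptible genes can differ between lines, so judge replication by these behaviors.

Because shallow sequencing also scatters cells, repeat with matched depth and within the perturbed arm. Agreement supports a signature-poor axis of transcriptional variability. Tracking quality indicates an artifact, and anything else remains unresolved. Evidence is limited to ARID1A in some pancreatic cancer lines, so rely on your own null.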